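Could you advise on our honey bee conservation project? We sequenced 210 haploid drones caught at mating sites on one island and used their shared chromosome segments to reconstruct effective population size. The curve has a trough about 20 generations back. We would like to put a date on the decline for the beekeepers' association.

You could be dating a decline that never happened. Brothers share segments under 1.5 generations old, which can distort IBDNe near generation 20. Longer cutoffs retain these segments and weaken older estimates.

Divide each pair's shared length by map length, then refit after pruning relatives at several thresholds spanning 0.5 to 0.25. This proxy is unvalidated, and overpruning can inflate recent sizes. Findings vary between labs and bees need their own benchmark, so test smooth simulated histories with and without those young segments. Give no date without independent evidence.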